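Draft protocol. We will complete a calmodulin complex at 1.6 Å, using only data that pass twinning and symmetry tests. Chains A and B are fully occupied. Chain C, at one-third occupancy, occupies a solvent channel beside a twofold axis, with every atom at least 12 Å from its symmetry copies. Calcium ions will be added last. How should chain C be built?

Comments. Weak density often prompts fears of twinning, but your tests cover that.

A fractional molecule near a symmetry element suggests superimposed alternatives. When two share a volume, the crystal average mixes their features, and rebuilding at full occupancy in a temporary supercell helps to separate them. That problem requires overlap, however, and C stays 12 Å from its copies. Its density is faint but belongs to one molecule, so ordinary building is appropriate.

1. Keep the measured cell and existing free-R flags.
2. Set C to 0.33 and build it in Coot, lowering the contour to about 0.5σ.
3. Add chemically sensible waters and ions at matching occupancy.
4. Refine in REFMAC5, validate as usual and deposit.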